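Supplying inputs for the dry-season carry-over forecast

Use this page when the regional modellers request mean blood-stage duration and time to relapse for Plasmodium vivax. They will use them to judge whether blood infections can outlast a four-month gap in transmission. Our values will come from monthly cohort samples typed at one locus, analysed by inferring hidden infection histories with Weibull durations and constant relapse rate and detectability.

1. Hold the fitted values until they are tested. This model consistently underestimates both times in simulated single-locus vivax cohorts, and a short duration would make the forecast clear individual blood infections too early.

2. Simulate a few cohorts at the fitted mean duration and at about triple it, because long infections are the ones that bridge the dry season. Use our visit dates, detectability and fitted shape k, with Weibull scale equal to the mean divided by Γ(1+1/k), where Γ is the gamma function.

3. Refit with the same priors, so that you test the actual analysis. Compare both times with their known values.

4. If both scenarios are recovered, release the estimates and credible intervals. If errors are large in both directions, mark the quantity as poorly identified, since no bound is justified.

5. If refits are short, release the values as probable lower bounds. The size of the real shortfall remains uncertain, so ask the modellers to include times well above the upper credible limits before dismissing carry-over in the blood.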